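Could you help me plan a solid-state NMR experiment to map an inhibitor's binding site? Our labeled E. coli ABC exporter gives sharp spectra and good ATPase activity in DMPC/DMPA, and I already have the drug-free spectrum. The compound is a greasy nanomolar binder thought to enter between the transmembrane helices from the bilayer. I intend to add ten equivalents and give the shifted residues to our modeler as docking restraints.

Binding shifts appear only if the drug reaches its pocket, and here that depends on the lipids. Ten equivalents may do almost nothing in DMPC/DMPA, where you could need roughly thirty times more than in native-like lipids, possibly through poor penetration. Evidence is limited, so check first. Titrate ATPase activity from 1 to at least 300 equivalents in your mixture and in POPE/POPG (4:1), matching lipid-to-protein ratio and preincubation, each against its own solvent control. Map in whichever permits low-dose inhibition, using a drug-free reference in those same lipids, since lipid changes alone can move peaks.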